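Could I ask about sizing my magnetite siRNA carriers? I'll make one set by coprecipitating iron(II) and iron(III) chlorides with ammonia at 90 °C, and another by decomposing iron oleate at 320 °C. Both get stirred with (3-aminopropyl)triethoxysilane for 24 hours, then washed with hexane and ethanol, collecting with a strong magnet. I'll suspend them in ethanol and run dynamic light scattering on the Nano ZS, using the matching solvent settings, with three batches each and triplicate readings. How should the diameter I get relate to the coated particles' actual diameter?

Let's draw one particle, with a magnetite core of roughly 10–20 nm and a thin silane shell. Light scattering measures diffusion and converts it to the diameter of an equivalent sphere. If our particles move separately, we get the coated diameter plus a small solvent contribution, with some upward bias from the larger particles.

Now we ask whether they do move separately. Coprecipitated magnetite forms without a stabiliser and is usually clustered before coating begins. The silane has three condensable groups, so 24 hours of stirring can cement those clusters together. The oleate-derived particles start well separated, but exchange replaces their protective chains with a very short layer, and any remaining oleate makes ethanol a poor solvent for them. We then pack both preparations together with a magnet and suspend them in a solvent where the amines carry little charge. Nothing in that sequence reliably restores single particles.

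How much clustering would matter? For small particles, scattering rises with the sixth power of diameter, so one compact 100 nm cluster scatters roughly as much as a million 10 nm particles while containing the material of only about a thousand. Well under 1% of the mass in such clusters could dominate our signal, and we probably have much more. Correct solvent settings cannot remove that effect, and stable clusters can give very consistent triplicates.

We should therefore expect a diameter well above that of the individual coated particles, probably by severalfold or more. A rough expectation is many tens to hundreds of nanometres, with the coprecipitated set likely to be worse. We should report this as the hydrodynamic size of aggregates in ethanol. For individual diameters we need electron microscopy, remembering that the thin shell may be hard to see. For the size that cells will encounter, we should repeat the light scattering after siRNA loading, in the delivery medium.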